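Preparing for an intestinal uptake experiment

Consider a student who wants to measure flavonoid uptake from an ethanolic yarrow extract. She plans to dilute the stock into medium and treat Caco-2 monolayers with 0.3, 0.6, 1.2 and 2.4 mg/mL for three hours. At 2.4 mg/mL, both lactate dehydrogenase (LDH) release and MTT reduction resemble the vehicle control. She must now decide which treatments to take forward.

Her result would cover the weaker treatments only if exposure rose with the amount added. With ethanolic extracts, it need not. Membrane-damaging constituents may precipitate from concentrated mixtures, giving a bell-shaped leakage curve whose peak lies well below the top dose. Short-term MTT can look healthy even at that peak.

She should test all four treatments together with 0.15, 0.075 and 0.0375 mg/mL, holding ethanol constant. After three hours, percentage release is 100 × (treated − vehicle) / (full lysis − vehicle). Starting at the weakest dose, she accepts each until one exceeds 10%, and rejects that dose and all stronger ones. Failure at the first step calls for further dilution.

She should also measure cell-free mixtures at 370 nm before and after a short, slow centrifugation. An increasing proportion of absorbance lost signals precipitation. Adding extract to lysate checks for assay inhibition, and LDH from the eventual uptake wells confirms tolerance.

This pattern rests on little evidence, and its mechanism is unsettled. Other extracts may give steadily rising curves, so each needs its own series.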